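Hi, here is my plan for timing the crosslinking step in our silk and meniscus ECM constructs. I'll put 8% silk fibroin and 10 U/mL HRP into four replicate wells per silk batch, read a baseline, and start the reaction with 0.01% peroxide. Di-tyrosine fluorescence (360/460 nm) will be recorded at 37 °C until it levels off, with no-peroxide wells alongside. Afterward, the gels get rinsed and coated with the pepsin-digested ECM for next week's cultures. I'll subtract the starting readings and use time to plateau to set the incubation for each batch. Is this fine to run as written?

What makes this signal level off? The reaction consumes its own peroxide. At 0.01%, you have about 3 mM, against tens of millimolar tyrosine in 8% silk. I therefore expect the plateau to mark peroxide exhaustion, perhaps with some enzyme inactivation. Is that a problem? No. Either way, crosslinking under that recipe has finished, which is the time you want.

Can the gel distort its own reading as it forms? Silk has background fluorescence, and it can turn cloudy as beta sheets develop. Baseline subtraction handles the starting background. The no-peroxide wells reveal drift in the uncrosslinked material. Clouding in these enzymatic gels usually develops over days, while I expect crosslinking within minutes to hours. Concentrated silk may also absorb some excitation light, but a roughly constant loss changes the height of the curve rather than its timing.

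Are the wavelengths suitable? Di-tyrosine peaks nearer 320 nm for excitation and 410 nm for emission. Your settings sit on the shoulders, so you lose sensitivity. With this much silk, I still expect enough signal to follow.

Could the ECM interfere? Mixed into the reaction, it could add fluorescence, supply tyrosines and scatter light as its collagen assembles. Here it goes on after crosslinking and rinsing, so it cannot affect the trace. Could the gel harm the coating or cells? Little peroxide should remain after the reaction and rinse, and trapped HRP does little without it. The gels may stiffen during the week, but that is a separate process from the step you are timing.

Yes, I think this is fine to run as written, and I am fairly confident that each batch's time to plateau will give you a sound incubation time.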